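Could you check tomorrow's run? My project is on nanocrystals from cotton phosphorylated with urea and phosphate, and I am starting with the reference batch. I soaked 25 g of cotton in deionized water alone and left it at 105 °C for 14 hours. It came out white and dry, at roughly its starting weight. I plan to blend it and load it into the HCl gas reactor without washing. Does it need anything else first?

Let the blended cotton regain ambient moisture, about 6%, and go ahead with the hydrolysis. That adsorbed water lets the HCl dissociate and cleave the cellulose chains.

Extra oven time matters when cellulose enters the gas still carrying a urea and phosphate mixture. After an incomplete cure, such material blackens almost at once and permanently, apparently because of leftover urea or its breakdown products. It needs two to three days at 105 °C for its mass to settle. Your cotton was soaked only in water, so it has no urea to lose, and clean cellulose tolerates HCl gas at room temperature. Overnight drying is enough.

Leak-check the reactor and use your normal ventilation and scrubbing. Hold the cotton at about 1.1 bar HCl for four hours, expecting it to retain roughly 0.07–0.08 g of acid per gram, or around 2 g for your batch. Flush out the gas before opening the vessel, then suspend the solid and wash out the acid as usual.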